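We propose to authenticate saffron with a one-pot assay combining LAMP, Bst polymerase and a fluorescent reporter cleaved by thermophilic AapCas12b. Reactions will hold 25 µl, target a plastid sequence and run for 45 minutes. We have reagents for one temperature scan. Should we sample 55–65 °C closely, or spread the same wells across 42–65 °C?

Review: Amplification and detection must share a temperature here. When a detector multiplies its input but tolerates heat less well than the enzyme supplying it, sacrificing yield to protect it can improve the signal. Thus LAMP with the moderately heat-tolerant SfaTnpB does best near 48 °C, well below LAMP's customary range.

That trade requires a detector that struggles where amplification thrives. Yours is thermophilic, and is routinely used in one pot with LAMP at about 60 °C. Wells in the forties would slow amplification to protect an enzyme that needs no protection. Sample 55–65 °C closely, with the usual no-template controls, and choose the temperature giving the earliest clear reporter signal above them.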